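Antibody capture is meant to deliver clean protein for analysis. I've been reading that, with a soluble HIV envelope protein, it selects a subpopulation whose sugar attachment sites are unusually well filled. Molecules missing sugars possibly fold badly and escape capture.

Rinsing is likewise meant just to clean soil minerals after separation in a dense salt solution. Yet it carries off organic carbon, probably by dispersing particles and dissolving organic matter. In both cases, part of the target behaves differently and leaves with the waste.

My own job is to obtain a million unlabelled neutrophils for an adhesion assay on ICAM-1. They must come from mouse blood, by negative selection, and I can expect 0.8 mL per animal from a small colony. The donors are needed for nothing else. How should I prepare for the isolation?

Selection is my cleanup, and the bead-bound material corresponds to the flow-through and the rinse water. The vulnerable subpopulation is something I have to know from blood biology: mouse neutrophils frequently bear platelets. These aggregates depress recovery, probably because the kit removes them, so I'd use more mice than necessary.

I can't omit this step as one can the soil rinse, and slow spins won't detach platelets. Instead I'll deplete them before bleeding. Once approved, my pilot will compare intravenous anti-GPIbα, about 2 µg/g a day ahead, with an isotype antibody. I'll require a platelet drop above 90%, count neutrophils before and after selection, and keep the treatment if recovery improves without activation or altered adhesion.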